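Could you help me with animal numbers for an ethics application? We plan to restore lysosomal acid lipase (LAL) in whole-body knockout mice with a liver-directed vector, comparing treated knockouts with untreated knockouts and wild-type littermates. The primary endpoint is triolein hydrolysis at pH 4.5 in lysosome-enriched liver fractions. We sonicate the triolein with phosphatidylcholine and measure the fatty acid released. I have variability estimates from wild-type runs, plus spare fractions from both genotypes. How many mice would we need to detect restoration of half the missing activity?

Change the emulsion before calculating numbers, because your present assay may show almost no missing activity to restore. LAL needs negatively charged phospholipids to work fully, while other acid lipases in liver do not. With phosphatidylcholine (PC) alone, knockout fractions can be about as active as wild type, and extra mice cannot repair that.

1. Prepare 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. The last lipid is optional. For comparison, prepare triolein with 45 µM PC alone.
2. Sonicate each dried mixture in 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin.
3. Confirm lysosomal enrichment in your spare fractions from both genotypes, since lipid-laden liver fractionates poorly.
4. Incubate substrate with an equal volume of sample containing 50 µg protein for an hour at 37 °C. Match detergent throughout, as Triton X-100 lowers activity.
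5. Test every preparation on both emulsions with vehicle, 20 µM Lalistat 2 to inhibit LAL, and 20 µM orlistat to inhibit lipases broadly.
6. Calculate LAL activity as the vehicle rate minus the Lalistat rate. Report the resistant remainder separately in absolute units.
7. Check that the charged lipids widen the genotype gap, that Lalistat barely affects knockouts, and that orlistat removes most activity in both genotypes.
8. Take the genotype gap and between-animal SD from the charged emulsion. For 80% power, use roughly n = 16(SD/Δ)² + 1 per group, setting Δ to half the gap for your rescue target. Allow for extra variability from vector delivery. If the gap remains near zero, base the endpoint and calculation on Lalistat-sensitive activity.

The need for charged lipids is well supported, but evidence for near-equal totals on PC alone is thin, so put your own pilot values in the application. After that, keep PC alone for questions about the other acid lipases.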